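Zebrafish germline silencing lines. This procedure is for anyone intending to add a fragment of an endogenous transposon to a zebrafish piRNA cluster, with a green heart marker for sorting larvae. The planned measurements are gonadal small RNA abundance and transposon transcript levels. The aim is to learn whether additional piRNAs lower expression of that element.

1. Build the heart marker between loxP sites. In fruit flies, leaving 3xP3-DsRed beside Responder repeats in cluster 38C1 masks their weakening of SD-Mad drive. The same risk is unconfirmed in fish, but a removable marker is the place to begin.

2. Inject Cre mRNA and establish two or three independent excised lines. Genotype the offspring by PCR for marker loss and fragment retention, because injected fish can be mosaic.

3. Raise marked carriers, Cre-exposed parental fish and marker-free empty-insertion fish in the same background. These reveal effects of the cassette, the Cre treatment and the interrupted cluster, respectively.

4. Measure transposon transcripts in every group, however good the sequencing looks. The masked fly allele overexpresses its small RNAs too.

5. Before citing a mutant as independent support, confirm with replicated libraries that it raises the relevant small RNAs in the gonad and genotype assayed. An ovarian increase does not establish a testicular one.

6. Sign off a negative only from excised fish, stating the element and RNA dose tested.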